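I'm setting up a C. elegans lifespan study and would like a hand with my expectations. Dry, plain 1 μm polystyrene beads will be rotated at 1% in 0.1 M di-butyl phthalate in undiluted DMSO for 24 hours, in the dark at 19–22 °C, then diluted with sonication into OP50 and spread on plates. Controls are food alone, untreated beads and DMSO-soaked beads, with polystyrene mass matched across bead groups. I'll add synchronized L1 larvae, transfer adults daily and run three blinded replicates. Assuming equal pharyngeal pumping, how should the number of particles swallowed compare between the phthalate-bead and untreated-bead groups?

Let's follow a bead from powder to pharynx, remembering that equal mass means equal numbers only if the particles stay intact and separate.

First comes the soak. Di-butyl phthalate plasticizes polystyrene, so our beads could swell, soften and fuse. But 0.1 M is only about 3% by volume, and the rest is DMSO, a poor solvent for polystyrene at room temperature and a good one for the phthalate. We would expect modest uptake, probably well short of making a polymer with a glass transition near 100 °C tacky. Even a 10% volume gain adds only about 3% to the diameter, leaving the number unchanged and the beads easily edible.

Next we dilute into OP50, where the DMSO disperses and beads could be lost as clumps or on tube walls. To matter, that loss must differ between groups and survive sonication. Both preparations start as the same hydrophobic powder, and loose clusters should largely break up. Once on the lawn, the beads are swallowed along with similarly sized bacteria.

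With equal pumping, we should therefore expect roughly equal numbers swallowed per worm per unit time. A quick microscope check of the final suspensions, including the DMSO-soaked control, would confirm comparable numbers of single beads.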